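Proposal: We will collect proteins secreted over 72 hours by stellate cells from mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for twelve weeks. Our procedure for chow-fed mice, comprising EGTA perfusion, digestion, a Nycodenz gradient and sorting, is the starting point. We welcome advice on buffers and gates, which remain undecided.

Review: This carries a method from healthy tissue into diseased tissue. Clean technique excludes outside microbes, but cannot remove any that disease has let into the organ. CDAHFD preparations can be consistently contaminated while chow preparations stay clean, probably because gut bacteria are already in the liver. You could lose the cultures, or report a response to bacteria as the fibrotic secretome.

Add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to every buffer after the EGTA perfusion. Keep antibiotics in the medium, treat controls identically, and inspect daily.

Disease also changes what you sort. Although fibrosis suggests droplet loss, these livers yield fragile, droplet-rich, green-autofluorescent cells that appear to be stellate cells. Gate them separately against chow, and stain for desmin, CD45 and F4/80 to check for macrophages.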